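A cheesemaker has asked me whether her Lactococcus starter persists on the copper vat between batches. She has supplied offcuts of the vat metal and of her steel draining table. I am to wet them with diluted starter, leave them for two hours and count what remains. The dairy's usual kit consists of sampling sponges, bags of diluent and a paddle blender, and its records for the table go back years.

What would an empty sponge plate actually tell her? On the table it would mean that little was there. On copper it might mean that the metal weakened the cells and my blender killed them. Gel laid directly on copper can bring up 100–1,000 times more colonies, although it gives about the same answer as a sponge on steel. Those years of table records therefore cannot vouch for the kit on the vat.

She cares about anything that could grow again, so contact plates will be my main reading. I will sponge separate offcuts of equal area alongside them, for both metals, with identical timing, agar and incubation. All the sponge liquid will be filtered and cultured.

Then I need G, the mean log10 contact count minus the mean log10 sponge count, for each metal. Copper's G less steel's G shows how much extra the sponge misses on her vat. Blank sponges would make that a lower bound.

The injury explanation is unproven, and I know of no figure for Lactococcus, so I will quote only the gap I measure.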